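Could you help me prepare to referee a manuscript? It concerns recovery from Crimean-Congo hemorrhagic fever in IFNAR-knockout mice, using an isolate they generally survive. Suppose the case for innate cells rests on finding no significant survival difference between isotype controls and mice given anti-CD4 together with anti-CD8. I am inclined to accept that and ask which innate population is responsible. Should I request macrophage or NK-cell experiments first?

First ask the authors to justify excluding T cells. With at least one isolate in these knockouts, removing CD4 or CD8 cells alone kills most animals, although removing both does not significantly raise mortality over controls. Their result could therefore arise even when each subset matters. A nonsignificant difference also falls short of showing equal survival.

I would make three requests.

1. Run isotype, both single depletions and the combination side by side, with matching sex, cohort and antibody load, and confirm depletion in liver. Published outcomes are mixed across labs, so they need to show what their own model does. Worse survival in a single arm should be replicated.
2. Provide daily weights and liver and spleen viral RNA at about three weeks, stating how many mice remain. Doubly depleted animals recover slowly and retain more RNA, which day 8 sampling can miss.
3. Give confidence intervals against isotype for every outcome. Ruling out T cells requires excluding worthwhile effects on all of them.

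Recommend major revision, with these experiments ahead of any macrophage or NK-cell work.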